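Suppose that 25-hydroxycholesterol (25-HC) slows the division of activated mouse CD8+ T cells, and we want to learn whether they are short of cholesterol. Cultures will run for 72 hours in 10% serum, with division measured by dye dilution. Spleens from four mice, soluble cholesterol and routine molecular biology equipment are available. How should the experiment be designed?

The natural design is to inhibit the pathway and hand back its product. This assumes that the second treatment leaves the first in force. Whenever a supplement also relieves the inhibition, cells can recover whichever product of the pathway they needed.

Here the inhibition is repression of SREBP-2 target genes, which textbook feedback says cholesterol should reinforce. Yet in activated human CD4+ T cells, soluble cholesterol restores those transcripts, for unknown reasons. Mouse CD8+ cells may or may not do likewise. If they do, we could credit renewed division to cholesterol and wrongly dismiss the intermediates.

Because the add-back might cancel the repression, measure repression in the rescued cells. Split each spleen's cells among vehicle, 25-HC, cholesterol alone and both. Run qPCR for Ldlr, Hmgcs1, Fdft1 and Dhcr7, normalising to a reference gene and then to that mouse's vehicle. If division recovers while the transcripts stay low, cholesterol probably bypasses the block. If both recover, conclude only that cholesterol counteracts 25-HC.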